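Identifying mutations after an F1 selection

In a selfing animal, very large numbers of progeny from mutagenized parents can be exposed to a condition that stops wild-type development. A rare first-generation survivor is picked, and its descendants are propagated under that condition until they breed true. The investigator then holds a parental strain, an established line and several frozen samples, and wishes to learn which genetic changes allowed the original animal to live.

Begin with the oldest unbackcrossed sample. Sequence it beside the parent and retain heterozygous variants, even at low allele fractions. Do this even if one gene rescues the established line. An F1 can survive through two recessive loss-of-function mutations, each present in one copy. If one suffices when homozygous, selection fixes it, while a partner in an essential gene dwindles because its homozygotes leave no offspring. Late sequencing then reveals only half the cause. How often this occurs is unknown, so test rebuilt double heterozygotes against both single heterozygotes under the original condition.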